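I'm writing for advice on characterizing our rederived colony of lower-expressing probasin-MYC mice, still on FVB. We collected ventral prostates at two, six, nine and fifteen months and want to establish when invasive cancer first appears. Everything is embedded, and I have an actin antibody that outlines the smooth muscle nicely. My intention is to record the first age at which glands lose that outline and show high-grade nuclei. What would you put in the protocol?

In these prostates, the muscle sheath vanishes before the basal cells do. A cribriform gland can have hardly any actin around it and still be pre-invasive, so losing the outline could date cancer months too early. Your nuclear requirement introduces another error. Nuclei and nucleoli are very large in prostatic intraepithelial neoplasia (PIN), shrink in cribriform lesions and look milder still in the buds that invade from them. You could pass over the very event you want to date.

The essential change is to cut three consecutive sections, for H&E, actin, and either keratin 5 or p63. A luminal keratin won't do, as it stains PIN and cancer alike. Trust a run only if basal cells show up in benign glands. Let actin guide you to questionable edges, then hunt there for thin basal cells, going to a further level whenever they seem absent.

Call a lesion PIN if its atypical columnar cells remain polarized around an open lumen on a largely continuous basal layer. Call it cribriform PIN if disoriented layers cross the lumen, some basal cells persist and nothing enters stroma. When small buds push into stroma through an actin-free stretch, write apparent microinvasion and say whether basal cells accompany them. Write unequivocal carcinoma only when glands infiltrate stroma or fat and have lost every basal cell. Report a separate onset age for each of those last two diagnoses.

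Lymphocytes nearby strengthen a suspicion without settling it. Don't make Nkx3.1 loss or rising MYC a condition, either. MYC can drop at these stages and Nkx3.1 can return, though accounts of Nkx3.1 disagree.

I would expect PIN and perhaps occasional cribriform glands at two months, with microinvasion emerging around a year. If carcinoma looks common at six months, revisit the basal stains.

All this comes from descriptive work, with no validated size threshold or known misclassification rate. Read a handful of blocks with and without the basal marker to learn your own overcall rate, and finalize the counting rules before starting the age series.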